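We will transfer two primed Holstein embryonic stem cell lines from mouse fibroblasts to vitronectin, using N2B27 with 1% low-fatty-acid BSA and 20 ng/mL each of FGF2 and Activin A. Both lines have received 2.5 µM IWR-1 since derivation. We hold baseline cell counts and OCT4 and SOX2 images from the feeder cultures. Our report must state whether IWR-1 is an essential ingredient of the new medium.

A hasty report would call IWR-1 essential because cells on feeders lose their markers without it. That would credit the cells with a requirement that probably comes from feeder WNT. We will therefore classify it by withdrawal on vitronectin.

After adaptation with IWR-1, each line will spend five passages in four arms.

| Addition | Expected OCT4 and SOX2 |
|---|---|
| 2.5 µM IWR-1 | Retained |
| None | Retained |
| 3 µM CHIR99021, a WNT activator | Lost |
| Both | Retained |

Parallel withdrawal on feeders will be the positive control for marker loss. The primary comparison is growth and double-positive fraction between the first two arms, within each line. The other arms establish whether the cells still respond to WNT and the inhibitor works.

Given the expected pattern, we will report IWR-1 as dispensable over this period. Results differ among laboratories, so any line that loses markers with no addition will keep it while we check for residual feeders and endogenous WNT. Permanent omission will require long-term stability, karyotype and differentiation checks.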